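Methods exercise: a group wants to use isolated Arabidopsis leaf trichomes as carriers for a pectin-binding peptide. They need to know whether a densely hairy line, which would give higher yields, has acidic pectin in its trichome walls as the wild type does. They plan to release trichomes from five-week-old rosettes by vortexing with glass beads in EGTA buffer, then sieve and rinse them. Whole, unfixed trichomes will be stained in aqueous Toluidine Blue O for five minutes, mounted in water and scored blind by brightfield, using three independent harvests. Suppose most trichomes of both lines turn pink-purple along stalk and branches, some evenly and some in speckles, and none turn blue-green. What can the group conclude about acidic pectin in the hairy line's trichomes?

Think first about what produces the color. Toluidine Blue O is a positively charged dye that shifts toward pink-purple when its molecules stack on closely spaced negative charges. In a plant wall, the main source of those charges is pectin with free carboxyl groups. Here the color appears along stalk and branches in most trichomes of both lines.

Could the staining time mislead us? A few seconds might leave walls pale beneath their cuticle, while a very long soak could darken everything until hue was unreadable. Five minutes gave a readable color, so it suits a question about presence. However, the color may already have leveled off, and walls with quite different pectin contents could look alike.

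Now consider the isolation. EGTA removes calcium from pectin, and a harsh enough treatment could extract the polymer itself. That would chiefly threaten a negative result, whereas yours is positive. Removing calcium may expose existing carboxyl groups, but chelation does not itself create them, and these isolated trichomes are the intended carriers anyway. Bead damage and uneven dye entry could explain the speckles, so those need not indicate patchy pectin.

Could something else be pink? Other acidic polymers can bind the dye, but pectin is the likeliest source in this wall. Nucleic acids or stray leaf debris would hardly color stalks and branches so consistently after rinsing. The absence of blue-green means only that no lignin-like staining was seen. Blind scoring and three harvests make observer bias or one odd preparation unlikely.

The group can reasonably conclude that the hairy line's isolated trichomes contain acidic pectin, as the wild type's do, on the strength of a standard histochemical indication. I am fairly confident of that qualitative reading, though it does not establish equal amounts or equal access for a larger molecule. They should proceed with the hairy line and measure peptide binding directly when they first load the carriers.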